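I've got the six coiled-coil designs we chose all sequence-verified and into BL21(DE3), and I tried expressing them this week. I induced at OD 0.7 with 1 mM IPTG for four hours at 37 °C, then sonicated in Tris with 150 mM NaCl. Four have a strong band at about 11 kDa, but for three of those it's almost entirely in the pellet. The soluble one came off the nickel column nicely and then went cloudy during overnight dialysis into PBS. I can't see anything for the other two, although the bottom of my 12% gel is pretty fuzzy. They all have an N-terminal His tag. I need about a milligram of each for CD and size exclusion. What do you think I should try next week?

I'd first try all six at 18 °C overnight with 0.1 to 0.2 mM IPTG, since slower expression often improves solubility. Use small cultures, lyse in Tris pH 8 with 300 to 500 mM NaCl, and compare uninduced, total, soluble and pellet samples on a Tris-Tricine gel. Your 12% gel could be hiding the missing two, so check those with an anti-His blot or a small nickel pull-down.

Keep the three insoluble pellets, because small coiled coils often refold well. Dissolve them in 6 M guanidine, purify on nickel in 8 M urea, and dialyse into buffer at about 0.1 to 0.2 mg/mL. That may be your quickest route to a milligram.

For the cloudy one, check its pI, as PBS may be too close to it. Test small aliquots at least one pH unit away, with 150 and 500 mM NaCl. Add 1 mM EDTA after elution, since leached nickel can aggregate His-tagged proteins, and desalt promptly. Spin the cloudy sample and measure the supernatant too, as you may still have enough.

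Anything still absent or insoluble should go into a cleavable SUMO or MBP fusion. Run size exclusion before CD, ideally in phosphate, and check that each design has Trp or Tyr before trusting A280.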